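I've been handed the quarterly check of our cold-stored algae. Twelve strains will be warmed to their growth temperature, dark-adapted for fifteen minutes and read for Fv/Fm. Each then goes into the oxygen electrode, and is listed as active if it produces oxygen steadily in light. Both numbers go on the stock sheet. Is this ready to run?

A capacity reading on old material makes me pause, because machinery can look ready after the process it serves has stopped. Algae stored for months can give Fv/Fm of about 0.5 with no detectable electron transport. If that ratio decided the listing, I'd need rapid light curves.

But the overestimate requires a marker to stand in for the outcome, and here none does. The listing rests on oxygen, whose sustained release means that photosystem II is drawing electrons from water. An idle strain would fail whatever its ratio.

I'll run the check as written, calibrating the electrode as usual, keeping to fifteen minutes of darkness, and entering both values for each strain.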